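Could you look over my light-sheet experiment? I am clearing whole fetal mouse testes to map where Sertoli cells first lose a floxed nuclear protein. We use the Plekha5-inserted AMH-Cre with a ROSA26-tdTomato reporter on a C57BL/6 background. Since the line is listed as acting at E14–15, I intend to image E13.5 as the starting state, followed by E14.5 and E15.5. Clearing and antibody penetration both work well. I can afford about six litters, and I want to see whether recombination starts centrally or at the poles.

Move the series earlier, because the event you want to map may be over before your first image. This driver can activate a ROSA26 reporter in essentially all Sertoli cells by E12.5, and the target protein can vanish about a day later. Published dates depend on which stages were examined and how sensitively, so they tell you only that deletion had occurred by then.

1. Spend your first litter on E12.5. This is also your local check: the early timing comes from one colony and target, other labs report mixed results, and your background and reporter may behave differently.
2. If labeling is already complete, collect E11.5 next and sex the embryos by PCR, since cords have not formed. That stage is only a candidate negative. If it is labeled, go earlier again.
3. Collect E13.5 for protein loss and E14.5 for confirmation. Continue later only while protein persists or labeling remains incomplete.
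4. Include Cre-positive reporter embryos with wild-type target alleles, so you can see labeling in undisturbed gonads.
5. Identify Sertoli cells using GATA4 or WT1 together with cord position, since both mark other somatic cells too. Treat assignments before cord formation cautiously. AMH and SOX9 may fade in mutants. Mask the PAX8-positive rete testis, where the driver is inactive, or it could resemble a region of delayed recombination.
6. In each embryo, calculate the fraction of Sertoli cells that are tdTomato-positive and the fraction of labeled cells lacking the protein, separately for the center and poles. Use any neighboring cells that express the target to check staining at depth.
7. Reserve unfixed fetal gonads, sort the labeled cells and confirm excision by PCR. Labeled cells can retain protein made before excision. Do not wait until birth, when deleted cells may have died.

Report each transition as an interval. If your youngest gonads are fully labeled, write "recombined by" that stage. A spatial starting point can only be mapped in partly labeled gonads, which may require a collection between your daily stages.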